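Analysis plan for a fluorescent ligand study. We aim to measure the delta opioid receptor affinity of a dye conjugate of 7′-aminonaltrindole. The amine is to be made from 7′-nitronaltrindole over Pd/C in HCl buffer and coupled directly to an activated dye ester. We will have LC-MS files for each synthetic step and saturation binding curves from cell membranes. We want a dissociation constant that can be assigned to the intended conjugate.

Most analysts would confirm the expected mass and go straight to fitting the curves. However, the proposed reduction gives a monochlorinated amine byproduct, which could also couple to the dye. The fitted constant might then describe a mixture. The amount formed is not established, so no standard correction applies.

We will therefore make the amine with Raney nickel and hydrazine, which gives clean material. To 690 mg of nitro compound in 30 mL of ethanol, we will add 2 teaspoons of wet nickel portionwise and 561 μL of hydrazine (7.7 equivalents) dropwise. The mixture will stir under vented nitrogen for 1 hour at room temperature. Toxic hydrazine requires a hood, and the pyrophoric catalyst must stay wet.

Should those reagents be unsuitable, we will try the free base over Pd/C in acetic acid, which is expected to avoid chlorination but needs confirming.

Before coupling, we will search the crude's positive-ion data for a separate peak with a 3:1 pair at m/z 464/466. Any batch showing it will be held back, and we will fit affinity only for purified conjugate made from amine that passes.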